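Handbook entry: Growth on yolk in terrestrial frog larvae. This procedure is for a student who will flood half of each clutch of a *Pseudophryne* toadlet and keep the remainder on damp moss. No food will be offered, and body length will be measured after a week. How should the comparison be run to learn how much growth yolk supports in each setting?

Length records growth from every source. Unfed *Leptodactylus fragilis* larvae about 12 days old develop brown gut contents within two days in water, probably by swallowing something. In toadlets, this is a risk to check.

1. Photograph both groups from below at flooding, within two days and at final measurement, because withholding food may not ensure fasting.
2. Score yolk and other gut contents separately, since a full belly could hold either.
3. If unexplained contents appear, name both yolk use and incidental feeding as possible contributors to any size gain, because length cannot distinguish them.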